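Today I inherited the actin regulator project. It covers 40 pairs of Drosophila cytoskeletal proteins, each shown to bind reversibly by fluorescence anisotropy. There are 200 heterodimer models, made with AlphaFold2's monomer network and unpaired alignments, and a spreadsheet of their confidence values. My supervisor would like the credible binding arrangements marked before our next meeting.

Most people would sort that spreadsheet by pTM, or go further and calculate interface pLDDT. That extra effort gains little. Interface pLDDT recognises highly accurate poses well, but moderately accurate ones overlap with failures. Interface energy tends to separate them more cleanly, probably because the failures often make so little contact.

So I will add an energy column. Each model goes through Rosetta FastRelax to relieve clashes, with backbone and side chains constrained to the input coordinates and ramping disabled. InterfaceAnalyzer with REF15 then supplies the cross-interface binding energy, and I will mark values around −16 Rosetta units or lower as probably correct. Interface pLDDT above about 84 or pTM above 0.8 adds reassurance, although lukewarm confidence will not cancel a good energy.

Not every lab sees this advantage. Before the meeting I will try both kinds of score on solved cytoskeletal complexes and refit the cutoff. I will also explain that the marks apply across the collection and may not identify each pair's best model.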